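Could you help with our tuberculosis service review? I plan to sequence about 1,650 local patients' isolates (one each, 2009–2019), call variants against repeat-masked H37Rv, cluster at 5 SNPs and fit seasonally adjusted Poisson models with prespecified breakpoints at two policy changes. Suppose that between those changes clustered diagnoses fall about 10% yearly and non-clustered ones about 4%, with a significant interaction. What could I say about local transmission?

I'll start with the sizes involved. There are about 150 patients a year, and if the policy changes are roughly four years apart, clustered diagnoses fall by about 34% and non-clustered ones by about 15%. Supposing 40% were clustered initially, that share would end near 34%. For misclassification to explain this, roughly one in seven otherwise clustered patients would have to be newly missed by the end.

Could the 5 SNP cut-off do that? M. tuberculosis gains roughly 0.3 to 0.5 SNPs per genome per year, so cases linked within two or three years usually differ by zero to three. Some true links will be missed and some older ones included, but a steady error rate mostly blurs the two groups together. Nor should ageing clusters drift out of range, since each patient needs only one close neighbour. With consistent sequencing quality and coverage, I see little reason for the error to grow that much, and reruns at 3 and 12 SNPs would show any dependence on the threshold.

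I also wonder whether the observation window runs out, because patients near 2009 or 2019 lose partners diagnosed outside it. Most secondary disease that appears promptly does so within about two years, however, and your comparison concerns the middle segment. Provided the breakpoints sit a couple of years or more from the ends, the loss should be small. Missing early sources would also tend to hide a decline.

I would therefore report that clustered diagnoses fell about 6% a year faster than non-clustered ones, giving the interaction's confidence interval, and that this supports a decline in recent local transmission beyond the fall in reactivated or imported disease. Clustering remains a proxy for transmission among culture-confirmed patients, and the timing is compatible with a policy benefit without proving that the policy caused it.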